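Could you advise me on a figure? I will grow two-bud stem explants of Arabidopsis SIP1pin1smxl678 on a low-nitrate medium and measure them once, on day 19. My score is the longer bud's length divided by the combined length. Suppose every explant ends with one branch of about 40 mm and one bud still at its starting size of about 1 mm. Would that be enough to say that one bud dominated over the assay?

Yes, report the endpoint score and describe it as strong dominance. Final lengths mislead when the leading bud stops and its partner catches up, as often happens in SIP1pin1smxl678 explants, pulling the score down toward 0.5. Your shorter bud, however, would still be at its starting size, so it cannot have had a turn at growing. The score of 40/41, about 0.98, therefore describes the pattern faithfully. Go ahead with the single measurement on day 19 and make the figure from those scores.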